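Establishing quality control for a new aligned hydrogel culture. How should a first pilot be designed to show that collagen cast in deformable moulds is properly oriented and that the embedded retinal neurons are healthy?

Compare strained and unstrained gels cast from the same mix, measuring alignment and survival on days 1, 3 and 7 against pass criteria set beforehand.

1. Settle the mechanics without cells. Try 2 mg/ml collagen at pH 7.4, about 0.5 mm thick, with 0, 15 and 30% pre-strain. Release while the gel is partly liquid, as fibrils first appear (about five minutes at room temperature), then set for 45 to 60 minutes at 37°C and add medium. Releasing a set gel can buckle fibrils and kill neurons over the following days. Gelation speed varies, so try several holds. Verify strain with ink marks and choose the earliest release and lowest strain that align well.
2. Add neurons at around 2 million per ml, requiring at least 85% starting viability. Include strained gels, unstrained moulds, gels on glass and laminin-coated coverslips. Use three gels per condition and time point, then repeat with two more preparations, since the preparation is your true replicate.
3. Measure orientation by confocal reflectance or second harmonic imaging at five fixed positions and two depths, away from walls. Report mean direction and a 2D order parameter. Reasonable starting targets are at least 0.5 in strained gels and below 0.2 in controls. Expect fibrils perpendicular to the compression on release.
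4. Assess survival with calcein, ethidium homodimer and Hoechst through the full depth. Aim for at least 70 to 80% on day 1, and within ten percentage points of unstrained gels throughout. Retinal neurons' tolerance of release is uncertain and early stains can miss delayed death, so pass nothing before day 3. Count live cells per volume too, because dead cells disappear.
5. On day 7, stain for beta-III tubulin to measure neurite length and direction, adding RBPMS if ganglion cells matter. A calcium response to KCl is a useful functional check.

The controls locate any failure. Death everywhere implicates the preparation or medium, death in all gels suggests the collagen or neutralization, death in both mould groups suggests the silicone, and death only after strain calls for earlier release first, then less strain. If embedding remains harmful, seed onto pre-aligned gels.

Ganglion cells need particular support, so include BDNF, CNTF and forskolin from the start. Photograph the gels daily too, as detachment or shrinkage can explain changes in alignment.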